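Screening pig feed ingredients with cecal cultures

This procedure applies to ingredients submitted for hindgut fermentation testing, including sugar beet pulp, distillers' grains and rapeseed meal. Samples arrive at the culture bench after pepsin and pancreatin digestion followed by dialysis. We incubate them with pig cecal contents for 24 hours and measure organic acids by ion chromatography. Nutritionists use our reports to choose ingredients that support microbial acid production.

1. Include a water control that has undergone digestion and dialysis. It accounts for reagents and inoculum, although it cannot account for acids supplied by a feed.
2. **Sample every bottle immediately after inoculation.** This step matters most. Feed acids may survive dialysis, so a bottle can finish above the control even while losing acid. Related ingredients cannot share a baseline.
3. Spin samples down at once and freeze the liquid, because continuing metabolism shifts the readings.
4. Collect again after 5, 10, 16 and 24 hours to catch temporary accumulations of succinate or formate.
5. Subtract each bottle's initial reading from its later ones, and then deduct the control's mean change. This keeps acid delivered with the feed out of the production figure.
6. Assay the uninoculated digest, since carryover is too little documented to predict for feeds. Its concentration times its volume fraction, plus the medium and inoculum contributions, should match the initial reading.
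7. Report baselines, net changes and replicate uncertainty. Without measured or reconstructed baselines, issue final concentrations only and explain that they cannot support a production ranking.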